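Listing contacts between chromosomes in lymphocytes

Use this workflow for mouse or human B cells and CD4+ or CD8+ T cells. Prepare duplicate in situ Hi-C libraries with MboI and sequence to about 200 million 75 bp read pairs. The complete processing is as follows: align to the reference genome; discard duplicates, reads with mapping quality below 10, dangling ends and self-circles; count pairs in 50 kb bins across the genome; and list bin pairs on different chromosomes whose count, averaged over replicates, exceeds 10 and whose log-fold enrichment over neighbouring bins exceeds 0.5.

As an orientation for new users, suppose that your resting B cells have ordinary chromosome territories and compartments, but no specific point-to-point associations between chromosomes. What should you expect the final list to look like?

Let's start with what an ordinary bin pair collects. We have roughly 55,000 to 60,000 bins, giving about 1.5 billion pairs on different chromosomes. If 30 million usable read pairs fall between chromosomes, we average about 0.02 per bin pair. Exceeding 10 takes a roughly 500-fold excess. Sampling noise won't supply that, and territories and compartments give only broad, severalfold enrichments that the neighbour comparison largely removes.

But we have assumed that reads land where they came from. Suppose a sequence appears once in the reference, while our cells carry many copies, or a copy on another chromosome. Its reads can align uniquely to the wrong place, passing the mapping quality filter. Their mates come from the real neighbourhood, so abundant short-range ligations now appear to join two chromosomes.

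Could that be large enough? Each bin has thousands of read ends, so misplacing even 1% towards one partner gives tens of counts. The peak is sharp, so it passes the enrichment test, and it recurs in both libraries. These are distinct ligation products, so removing duplicates, dangling ends and self-circles doesn't help. Nothing in our workflow masks such regions.

We should therefore expect a nonempty, reproducible list dominated by artefacts, concentrated near centromeres, telomeres, segmental duplications and other repeats, often with one bin having many partners. Before interpreting it, we should remove blacklisted regions and bins with abnormal coverage or mappability, then check survivors for sequence homology and recurrence in unrelated cell types. Little or nothing should remain.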